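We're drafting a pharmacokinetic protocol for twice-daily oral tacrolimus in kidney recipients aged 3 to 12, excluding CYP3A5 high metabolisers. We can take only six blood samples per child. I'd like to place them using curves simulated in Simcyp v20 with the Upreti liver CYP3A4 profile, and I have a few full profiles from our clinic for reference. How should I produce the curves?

Each oral concentration reflects what survives the gut wall and then the liver. Selecting Upreti leaves gut CYP3A4 at the adult level throughout childhood, making predicted AUC about twice too high in these patients. Copy the liver's ontogeny parameters into the gut. Most AUC bias goes, although peaks remain roughly 40% high and troughs fall about a fifth low. Since labs get differing results, hold the liver fixed and compare flat and Upreti gut runs with your clinic's AUCs, peaks and troughs across age. Then choose your six times from the better-supported curves.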